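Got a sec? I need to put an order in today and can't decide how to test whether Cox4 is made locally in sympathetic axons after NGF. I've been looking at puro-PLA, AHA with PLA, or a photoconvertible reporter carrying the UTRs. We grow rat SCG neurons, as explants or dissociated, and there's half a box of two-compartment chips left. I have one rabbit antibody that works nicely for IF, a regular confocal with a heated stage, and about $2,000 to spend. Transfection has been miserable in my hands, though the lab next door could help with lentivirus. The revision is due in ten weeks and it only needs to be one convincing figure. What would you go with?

I'd go with puro-PLA on dissociated SCG neurons in your chips. It measures endogenous Cox4, needs no transfection and uses the antibody you already trust. Order a mouse anti-puromycin antibody (12D10 or 3RH11), anti-rabbit and anti-mouse PLA probes of opposite polarity, detection reagents, wash buffers, puromycin and anisomycin. That should fit within $2,000, but check the quote. Check your Cox4 epitope too, since N-terminal antibodies catch more truncated chains, provided they recognise the mature protein.

Spend the first two weeks optimising on coverslips while axons cross in the chips, usually within five to seven days. Use an antimitotic to suppress glia. For the experiment, withdraw NGF from the axons for about six hours, keeping a little on the somata, then restore 50 to 100 ng/ml to the axons. Pilot 30 minutes and two hours. Add 2 µM puromycin only to the axonal side for the last ten minutes, keeping the somatic side fuller so it stays unlabelled. Rinse quickly and fix in 4% paraformaldehyde for 15 minutes. Image the cell bodies to confirm they're dark, because labelled somata can contribute axonal signal even during a short pulse.

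The figure needs vehicle, NGF, NGF plus axonal anisomycin (40 µM, starting 30 minutes before the pulse) and no puromycin. Count blind, normalise to tubulin-positive area, and use three independent preparations. Add a total puromycin stain to show whether Cox4 rises more than translation generally. Because mature Cox4 is abundant and could sit near unrelated nascent peptides, I'd also include a chloramphenicol condition to exclude mitochondrial translation products. If you can spare a chip per preparation, give the same pulse to the somata alone, with the volumes reversed, to measure crossover into axons, which may be small for Cox4.

If chips run short, grow explants and remove the ganglion just before labelling, which also gives strong evidence against a somatic source. AHA-PLA is the fallback if your antibody only recognises full-length protein, though it needs methionine depletion and longer labelling. I'd choose the reporter only if the reviewer specifically asked about the UTRs, because cloning and virus production could consume most of your ten weeks.

Aim to have a working pilot by week three, leaving time for the replicates and one failed preparation.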